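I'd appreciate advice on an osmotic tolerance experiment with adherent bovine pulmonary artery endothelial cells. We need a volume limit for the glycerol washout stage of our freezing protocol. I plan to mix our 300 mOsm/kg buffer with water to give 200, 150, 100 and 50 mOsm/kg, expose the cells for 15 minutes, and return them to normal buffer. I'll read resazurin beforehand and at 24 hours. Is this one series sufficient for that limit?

Run the single dilution series as you've planned it. A second series earns its place when you shrink cells by adding a solute. In these bovine monolayers, 15 minutes in concentrated sucrose leaves fewer viable cells than NaCl at equal calculated osmolality. Because that result varies among labs, people setting a shrinkage limit should compare both in their own cultures at matched, measured osmolality.

You are making the cells swell by adding only water. There is no added solute whose identity could affect the answer, whatever lies behind the sucrose effect.

Take baseline readings on replicate wells, wash out the dye, and apply each dilution for 15 minutes, with undiluted buffer as the control. Return all wells to isotonic buffer with the same handling, and read them after 24 hours of culture. Divide each well's final-to-initial ratio by the control ratio to get yield.

Choose an osmolality safely above the one where yield drops appreciably. Divide 300 by it to estimate the largest allowed expansion of the cell's osmotically active volume, and use that as your washout limit.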